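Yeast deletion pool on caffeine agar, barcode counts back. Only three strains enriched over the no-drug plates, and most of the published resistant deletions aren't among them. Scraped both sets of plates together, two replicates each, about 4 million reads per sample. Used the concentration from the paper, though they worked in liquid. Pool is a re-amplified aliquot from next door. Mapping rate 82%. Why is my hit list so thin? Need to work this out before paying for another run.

Most likely the selection was at the wrong strength, because a liquid concentration often doesn't transfer to agar. Scraping both sets at the same time can add to this, since crowded plates stop growing and slower strains catch up. The re-amplified pool is my second suspect. Your depth and mapping rate are fine.

Your existing counts should separate these. First look up the published strains in the no-drug samples. If they are absent or have only a few dozen reads, and many other strains do too, the pool has been bottlenecked and you need an earlier aliquot. If they are well represented, look at known caffeine-sensitive strains such as tor1 and slt2 deletions. Little depletion means selection was too weak, whereas your three hits taking most of the reads means it was too harsh. If the expected strains rise in both replicates but miss your cutoff, you mainly lack statistical power, so rank by fold change and retest the best individually.

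Before sequencing again, spot dilutions of the parent, your three hits and two published resistant strains on 0.5, 1, 1.5 and 2 times the current dose. Choose one that clearly slows the parent and separates the strains. Then run three or four replicates with at least 300 cells per strain, harvesting each condition at similar colony size. If no dose separates them, use the paper's liquid conditions.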